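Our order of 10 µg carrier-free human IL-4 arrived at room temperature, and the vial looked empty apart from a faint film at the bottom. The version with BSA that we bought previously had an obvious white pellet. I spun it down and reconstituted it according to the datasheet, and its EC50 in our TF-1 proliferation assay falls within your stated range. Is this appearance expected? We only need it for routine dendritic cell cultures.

Yes, that appearance is expected. Ten micrograms of protein often dries to a barely visible film, and the white pellet you saw previously was mostly BSA. Lyophilised IL-4 tolerates shipping at room temperature, and your TF-1 result confirms its activity, so go ahead and use it.

Store single-use aliquots at −80 °C in low-binding tubes. If your cultures allow it, include 0.1% BSA or human serum albumin in further dilutions, since dilute carrier-free protein sticks to plastic.

Your usual dendritic cell protocol should carry over, typically 20 to 50 ng/mL IL-4 with 50 to 100 ng/mL GM-CSF for monocytes, replenished every two to three days. If you dose in units, recalculate using this lot's specific activity.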